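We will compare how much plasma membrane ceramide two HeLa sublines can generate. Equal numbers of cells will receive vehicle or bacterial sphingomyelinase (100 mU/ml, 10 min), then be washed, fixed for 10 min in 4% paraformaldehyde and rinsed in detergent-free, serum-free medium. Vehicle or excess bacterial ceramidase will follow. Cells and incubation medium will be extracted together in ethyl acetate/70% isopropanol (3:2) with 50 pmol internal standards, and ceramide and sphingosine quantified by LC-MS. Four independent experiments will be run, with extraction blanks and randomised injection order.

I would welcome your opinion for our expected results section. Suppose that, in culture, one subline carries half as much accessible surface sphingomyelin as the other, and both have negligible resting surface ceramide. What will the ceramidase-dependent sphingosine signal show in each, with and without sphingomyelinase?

Let's follow the lipid. Outer-leaflet sphingomyelin becomes ceramide, and this sphingomyelinase dose should convert most of the accessible pool. While the cells are alive, some ceramide can flip inward, be internalised or be metabolised. Flipping is reversible, so excess ceramidase can draw that material back, and ten minutes allows limited loss by the other routes. To erase a twofold difference, the richer subline would have to lose an extra half of its ceramide, which is unlikely.

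Next we fix. Could paraformaldehyde remove or alter the lipids? Neither sphingomyelin nor ceramide has a free amino group for it to attack, and aqueous fixation without detergent extracts little of either. The ceramide stays available while trafficking and metabolism largely stop.

Ceramidase then releases sphingosine, which does have a free amine and could react with leftover formaldehyde. However, we make it only after rinsing, and amino acids in the medium help scavenge the residue, so losses should be small and similar in both lines. Any sphingosine that leaves the cells is still collected because we extract the medium too. Subtracting the matched sample without ceramidase removes pre-existing sphingosine, while intracellular ceramide remains largely out of the enzyme's reach.

Without sphingomyelinase, we therefore expect a ceramidase-dependent sphingosine signal near zero in both sublines. With sphingomyelinase, both should show a clear increase, and the subline with half the accessible sphingomyelin should give about half the signal per cell. We can report this as the relative capacity to generate accessible plasma membrane ceramide.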